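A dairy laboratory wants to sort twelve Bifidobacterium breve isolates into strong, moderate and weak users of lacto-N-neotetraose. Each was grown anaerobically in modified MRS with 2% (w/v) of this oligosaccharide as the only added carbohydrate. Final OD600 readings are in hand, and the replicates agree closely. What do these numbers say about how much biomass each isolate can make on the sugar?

Start with how a reading arises. Let Y(c) be the blank-corrected final OD at sugar concentration c. When sugar is scarce, cells exhaust it, so Y rises with c. If acid or another nutrient then imposes a simple ceiling, Y flattens, and any generous dose gives the maximum. Grading at 2% rests on this picture.

Yet yield can peak and then fall as oligosaccharide increases. Write the peak as Ymax and the fraction lost as S. Then Y(2%) = Ymax × (1 − S), which is one equation with two unknowns. A poor grower and a good grower past its optimum can give identical readings, and S can approach one half. Replicates repeat the same equation. Only varying c separates the unknowns:

1. Grow a known utilizer and several isolates at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%. Keep inoculum and medium strength constant, and include no-sugar and lactose controls.
2. Follow biological triplicates for about 72 hours, because a second growth phase may follow the first plateau.
3. Plot Y against c. Screen near the peak and at one other concentration, since optima may differ between isolates.
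4. Run the series on every isolate you would call weak or moderate, and confirm its peak independently.
5. Calculate S = 1 − Y(screening concentration)/Ymax. Report both ODs with their concentrations, and state whether the grade changes.

The same reasoning shows why a low reading cannot simply be blamed on acid: a simple ceiling predicts a flat curve. If yours falls, measure starting and final pH and residual sugar, titrate lactose alongside, and try another supplier's oligosaccharide.

Evidence for the decline is narrow, and its mechanism is unknown. Your own curve must establish whether it occurs with this species and sugar, so no fixed correction can rescue the existing readings.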